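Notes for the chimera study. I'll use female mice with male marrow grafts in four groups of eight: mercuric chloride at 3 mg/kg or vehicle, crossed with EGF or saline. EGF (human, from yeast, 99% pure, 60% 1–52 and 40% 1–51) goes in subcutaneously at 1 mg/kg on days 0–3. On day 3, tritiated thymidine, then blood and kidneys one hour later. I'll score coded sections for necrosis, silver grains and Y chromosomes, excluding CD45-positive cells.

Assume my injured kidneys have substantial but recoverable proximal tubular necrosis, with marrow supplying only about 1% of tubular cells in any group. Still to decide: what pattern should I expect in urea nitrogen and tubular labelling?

My first question is whether this EGF will work in a mouse. Full-length human EGF has 53 residues, so these forms lack only one or two at the C-terminus. They retain all three disulphides and the important receptor contacts, including leucine 47. Yeast can fold EGF properly, and human EGF activates the mouse receptor. At a generous 1 mg/kg daily, most of the potency would have to be lost to hide an effect, and I see no reason to expect that.

Next I wonder about timing. If EGF accelerated repair enough, proliferation might already be falling when the thymidine goes in. But substantial necrosis takes several days to replace, so day 3 should fall within active regeneration in both injured groups. Urea nitrogen may lag behind that repair, which makes me expect only partial improvement.

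I therefore expect normal urea nitrogen and low labelling in both uninjured groups, with perhaps a modest labelling increase from EGF alone. Mercury with saline should give the highest urea nitrogen and necrosis scores, and labelling several times baseline, mainly in proximal tubules. Mercury with EGF should give the highest labelling, with less necrosis and lower urea nitrogen, probably still above normal. Nearly all labelled tubular cells should be Y-negative. Even allowing for Y chromosomes missed in sectioning, a marrow contribution of about 1% is too small to drive recovery, so I would attribute the benefit to surviving resident epithelium.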